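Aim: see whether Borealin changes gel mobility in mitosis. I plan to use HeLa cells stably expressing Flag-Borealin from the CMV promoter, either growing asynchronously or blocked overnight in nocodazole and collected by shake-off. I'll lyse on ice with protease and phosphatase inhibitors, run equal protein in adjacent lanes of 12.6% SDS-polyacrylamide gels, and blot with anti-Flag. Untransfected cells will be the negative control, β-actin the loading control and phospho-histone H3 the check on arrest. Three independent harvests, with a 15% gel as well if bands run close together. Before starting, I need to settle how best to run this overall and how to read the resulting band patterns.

Phosphorylation often slows proteins in SDS gels, and shake-off enriches cells with active mitotic kinases. Could Flag or CMV-driven expression create a shift? Both samples share the construct, so the tag's mass cancels, and excess protein is likelier to dilute the modified fraction than create a mitosis-specific one.

Run as planned, resolving the 30–40 kDa region well. Bands absent from untransfected cells are Flag-Borealin. A slower band enriched in all three mitotic harvests, with raised phospho-H3 and even actin, indicates mitotic modification. Collapse after lambda phosphatase treatment, without inhibitors, would identify phosphorylation. A stronger band at the same position indicates greater abundance. Identical mobility on both gels means no resolvable shift, though modification remains possible.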